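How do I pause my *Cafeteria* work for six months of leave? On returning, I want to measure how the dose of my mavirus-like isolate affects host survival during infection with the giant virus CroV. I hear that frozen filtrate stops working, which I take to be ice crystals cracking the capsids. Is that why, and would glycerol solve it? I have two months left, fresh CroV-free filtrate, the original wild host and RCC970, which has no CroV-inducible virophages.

Freezing and thawing abolishes the infectivity of these free particles. Cracked capsids are only a conjecture, and glycerol may not help. Your wild host is an unreliable fallback, as its virophage mixture changes between inductions.

Inoculate RCC970 with fresh filtrate, without CroV, and allow a week for integration. Clone by dilution and cryopreserve qPCR-positive cells. To retrieve the isolate, thaw them, infect with CroV, filter, and amplify once in unmodified RCC970 with CroV. Prove that this yields infectious virophage before closing your cultures, then run your dose series on freshly recovered material when you return.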